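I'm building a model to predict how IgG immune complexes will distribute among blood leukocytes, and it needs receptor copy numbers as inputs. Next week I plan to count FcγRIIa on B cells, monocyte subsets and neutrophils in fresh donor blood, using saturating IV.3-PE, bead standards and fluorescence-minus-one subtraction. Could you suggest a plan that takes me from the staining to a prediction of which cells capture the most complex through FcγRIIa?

Secure the inputs first. Saturating IV.3 also binds FcγRIIb on B cells, so your model could assign them FcγRIIa-mediated capture they don't have, and may overrate other cells bearing FcγRIIb. Your background subtraction won't remove that signal. Pre-block with unlabeled anti-FcγRIIb clone 2B6 N297Q at 10 µg/mL, then stain with IV.3. Keep IV.3 saturating, or you will undercount FcγRIIa. Not every lab gets the same result, so stain your own cells with and without 2B6 in the first run. Use the pre-blocked counts as your default model inputs.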